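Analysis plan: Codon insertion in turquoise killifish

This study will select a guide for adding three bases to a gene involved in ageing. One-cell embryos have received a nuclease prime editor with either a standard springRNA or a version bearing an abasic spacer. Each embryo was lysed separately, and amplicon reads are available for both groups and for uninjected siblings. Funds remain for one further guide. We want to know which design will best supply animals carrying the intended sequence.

**Primary outcome.** Guides will be ranked by yield, defined as exact reads divided by all reads passing quality filters. Precision, defined as exact reads divided by edited reads, will be descriptive only. In zebrafish embryos, an abasic spacer limits scaffold copying but gives no detectable increase in exact alleles, in contrast to its effect in cultured human cells. Ranking by precision could thus favour a guide that supplies no additional carriers.

**Procedure.**

1. Reads will be classified as exact, imprecise-insertion, indel-only or unedited. An exact read must contain the insert with both junctions intact. Uninjected siblings will establish background errors.
2. Both measures will be calculated per embryo, with the embryo as the unit of replication. Differences in yield will be reported with confidence intervals.
3. Scaffold-containing reads will be tallied within the imprecise class. They will never be counted as alleles that a spacer could recover.
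4. Higher precision with level yield will be interpreted as a loss of by-products only.
5. The remaining funds will buy an end-protected pegRNA. Its scaffold will be followed by a homology template of about 13 nt, the insert's reverse complement, and a 10–13 nt primer-binding site. This is the change most likely to matter, since an arm raises exact insertion severalfold in zebrafish, probably by annealing to set the second junction.
6. All three guides will then be injected under matched conditions, with about ten embryos sequenced for each. The design with the highest yield will advance, and that yield will inform how many animals are reared.

**Limitations.** These expectations rest on a handful of zebrafish loci and may not hold in killifish, which step 6 will check. Groups this small could miss a modest spacer effect. Inheritance will be assessed separately by sequencing the offspring of injected adults.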